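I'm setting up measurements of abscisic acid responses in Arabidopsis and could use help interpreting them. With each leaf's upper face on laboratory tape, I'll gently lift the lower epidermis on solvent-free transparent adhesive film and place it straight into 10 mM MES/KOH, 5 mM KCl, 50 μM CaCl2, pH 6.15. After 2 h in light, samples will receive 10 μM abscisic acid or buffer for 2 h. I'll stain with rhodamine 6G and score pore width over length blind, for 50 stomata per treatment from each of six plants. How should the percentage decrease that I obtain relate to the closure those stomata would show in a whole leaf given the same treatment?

Your ratio reports pore shape, which follows guard cell turgor, while rhodamine simply outlines the pore. Peeling damage could lower turgor and mimic closure, or leave stomata unresponsive. However, guard cells are tough, and gentle lifting on solvent-free film straight into buffer, with two hours to recover, should preserve most of them. Without a hormone response, both treatments would look alike, since they share the handling and stain. Even one unresponsive stoma in ten would only turn a 40% decrease into roughly 36%, and extensive damage would show as poorly opened buffer controls.

Peeling also removes mesophyll signals and can reduce back pressure from pavement cells, shifting absolute apertures. But guard cells perceive abscisic acid themselves, and 10 μM for two hours is a strong, sustained stimulus that also allows time for uptake into a whole leaf. These differences should matter more for speed and threshold dose than for your endpoint.

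I'd expect your percentage decrease to be about the same as in a whole leaf incubated in the same buffer and light, without being an exact match. Calculate it against each plant's time-matched buffer control, keep staining brief, and apply no correction for peeling.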